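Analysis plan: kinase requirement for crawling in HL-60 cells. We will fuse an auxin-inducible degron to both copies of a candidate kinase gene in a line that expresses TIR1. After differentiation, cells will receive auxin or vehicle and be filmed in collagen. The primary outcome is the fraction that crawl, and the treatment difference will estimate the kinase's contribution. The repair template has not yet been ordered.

The template will add only a linker, a minimal degron and HA. We omit a fluorescent protein because it could weaken the kinase until vehicle-treated cells already crawl like depleted ones, erasing our primary contrast despite efficient degradation. Clones will therefore come from sorting on transient fluorescent Cas9 and genotyping, and depletion will be checked by HA immunoblot. Evidence that smaller tags are safer is limited, so both treatments will also be run on the untagged parent in collagen. We will interpret the contrast once untreated tagged cells match that parent.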